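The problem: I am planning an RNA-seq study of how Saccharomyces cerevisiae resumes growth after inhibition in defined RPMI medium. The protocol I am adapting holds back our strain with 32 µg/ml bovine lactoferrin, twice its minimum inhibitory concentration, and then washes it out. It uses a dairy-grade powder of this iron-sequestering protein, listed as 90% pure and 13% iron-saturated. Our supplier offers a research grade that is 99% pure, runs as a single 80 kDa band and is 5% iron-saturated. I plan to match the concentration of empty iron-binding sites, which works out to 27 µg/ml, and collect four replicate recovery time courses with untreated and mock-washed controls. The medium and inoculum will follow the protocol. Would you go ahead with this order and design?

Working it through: Your arithmetic holds, since both preparations supply about 25 µg/ml of iron-free lactoferrin equivalents, or roughly 0.6 µM of empty sites. Whether they inhibit equally depends on those sites being what stops the yeast, and the protocol's inhibitory concentration was measured only for the whole powder.

There is a reasonable case for iron. RPMI has no added iron, so that capacity could exceed the trace contamination. Keeping the medium and inoculum unchanged also removes the obvious reasons for a shift in potency, and small errors in the listed saturation would hardly use up a twofold margin.

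Suppose, though, that the activity lies elsewhere in the powder. The unspecified tenth amounts to 3.2 µg/ml at the working dose. Cleavage of lactoferrin is known to release cationic peptides that are much more directly antifungal than the parent protein, and dairy material can contain both fragments and other basic milk proteins. If even a third of that fraction were peptides of around 3 kDa, they would match the intact protein in molar concentration. A 99% pure product running as a single band would have lost much of this material, so the better reagent could be the weaker inhibitor.

Neither account is established by the labels. Iron withdrawal is feasible, but yeast carries vacuolar reserves and has high-affinity uptake, which makes me doubt that it alone explains complete inhibition at about 0.2 µM protein. I lean towards the minor components contributing, and see a substantial risk that 27 µg/ml of the research grade will not hold your strain back. Your untreated and mock-washed controls would reveal that failure, but could not rescue four time courses with no arrest to recover from.

I would hold the full order and buy a small amount for a dilution series beside the protocol's dairy powder, under your exact conditions. If it inhibits at a comparable dose, proceed at twice its own measured inhibitory concentration. Otherwise, run your design with a single lot of the dairy grade.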